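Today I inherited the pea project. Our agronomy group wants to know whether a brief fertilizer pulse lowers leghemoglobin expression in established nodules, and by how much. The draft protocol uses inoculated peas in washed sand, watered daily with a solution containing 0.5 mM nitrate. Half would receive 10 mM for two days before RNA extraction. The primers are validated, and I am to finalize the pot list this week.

The 0.5 mM nitrate in the daily watering catches my eye, because the comparison plants get it too. Peas can nodulate at that concentration, but their leghemoglobin genes might still respond. In Lotus japonicus, a couple of days at that level can roughly halve the transcripts, depending on the gene. If peas behave similarly, the draft would give about half the real fold repression. I cannot assume that they do, so I will measure it.

All pots will get nitrogen-free solution from inoculation. Once the nodules are established, I will assign four two-day treatments: no addition, 0.5 mM KNO₃, 10 mM KNO₃, and 10 mM KCl to check for salt effects. I will harvest them together and normalize each gene to two stable references.

Expression without nitrate divided by expression at 10 mM gives the full repression. One minus the ratio of expression at 0.5 mM to expression without nitrate gives the fraction lost to the low dose. Learning the effect of daily low-nitrate watering would take a fifth group.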